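Dear student,

A yeast geneticist naturally assumes that a library strain with the right markers is sound. Yet histone mutant stocks can apparently double their chromosome sets and still mate. Crosses then yield dead spores, and the genes under study get the blame.

Likewise, the bacterium Bacillus subtilis WB800 carries old vector DNA that its usual genotype omits, so PCR can report a plasmid that never arrived. In both, the stock's history passes for an experimental result. Now consider your proposal.

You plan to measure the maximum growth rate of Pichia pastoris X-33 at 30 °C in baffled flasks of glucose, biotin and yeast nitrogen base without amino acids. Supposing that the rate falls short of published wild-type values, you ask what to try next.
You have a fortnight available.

You too are trusting a label, and old stocks keep defects that labels leave out. Here the label is "wild type", and the hidden inheritance is a weak histidine enzyme, His4 C557G. Slow histidine synthesis lowers the rate, and you might blame glucose use or aeration.

Try 40 mg/L histidine in both preculture and main culture, with 5 g/L glucose. Compare zero and double doses, sampling hourly, and accept the dose when doubling it adds no speed. Histidine cannot repair the more than 70 other mutations inherited from the parent, GS115, so for a wild-type value, order the unmutagenized ancestor, Y-11430 (CBS7435).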